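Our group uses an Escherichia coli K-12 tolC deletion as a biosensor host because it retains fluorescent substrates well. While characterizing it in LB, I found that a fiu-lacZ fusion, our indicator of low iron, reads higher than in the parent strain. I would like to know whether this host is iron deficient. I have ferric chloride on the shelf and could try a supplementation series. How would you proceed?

I would first ask whether the Fur regulon has moved as a whole. Losing TolC blocks enterobactin export and also stresses the envelope, so real deficiency is plausible, but one promoter cannot establish it.

Efflux-deficient Vibrio cholerae shows why. In LB, its Fur target hutA is driven up by the stress regulator CpxR while other Fur targets are unchanged. Both adding iron and eliminating siderophore synthesis switch that stress response off. A smooth decline across your ferric chloride series could therefore mean either restored nutrition or relieved stress. The Vibrio evidence is narrow and does not show that CpxR controls fiu, so look up your promoters' other known regulators and test the dependence yourself.

Start by measuring fepA, cirA and fhuF fusions in parallel with fiu, using one batch of LB and matched mid-log densities. Express each as a ratio of the tolC strain to its parent. These genes lie in different operons, so a common rise is informative.

Then assay every elevated fusion in four strains: the parent, the tolC deletion, a cpxR deletion and the double deletion. Include a cpxP fusion to follow Cpx activity. Spend most of your effort on the panel and these strains.

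As a positive control, give each strain around 130 µM dipyridyl for an hour, with a matching tube that also receives equimolar iron. Chelation may trigger Cpx, so look for iron-reversible induction in the strains lacking CpxR too.

Finally, follow growth in iron-poor and iron-supplemented media, with and without an entC deletion to stop enterobactin synthesis. Better growth without synthesis points toward toxic siderophore retention.

Conclude that Fur is derepressed if several fusions remain raised without CpxR. If fiu rises alone, suspect another regulator, and name Cpx only if the deletion erases the difference. In that case, you have no evidence of deficiency in LB, although other media need their own test.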